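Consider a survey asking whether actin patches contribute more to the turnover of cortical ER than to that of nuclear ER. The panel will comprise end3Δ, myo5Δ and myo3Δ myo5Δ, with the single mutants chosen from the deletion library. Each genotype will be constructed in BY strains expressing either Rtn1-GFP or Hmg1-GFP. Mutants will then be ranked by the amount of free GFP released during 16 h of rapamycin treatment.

Free GFP accumulates as living cells deliver tagged ER to the vacuole, where the fusion is cleaved. A dying culture also gives a weak band, so an uncorrected ranking can reflect survival.

This panel is vulnerable. Although myo5Δ remains assayable, fresh end3Δ cells are too damaged after 16 h, and myo3Δ myo5Δ appears, anecdotally, to be as unsuitable. Library health is a poor guide. In unquantified comparisons limited to one library end3Δ strain, that strain is much fitter than remakes, probably because of a suppressor.

Before blotting, count dead cells in two fresh isolates of each genotype after 3 and 16 h in 200 ng/mL rapamycin. Where they die, use acute inhibition. Pretreat for 90 min with 250 μM IAA for End3/Pan1 degrons, or 250 μM CK-666 for Arp2/3. Add rapamycin and score Atg40-Atg11 colocalization at 3 h against vehicle, pre-rapamycin and IAA-treated wild-type controls. Controls must show a rise, and treated cells must be alive.

This early readout does not measure degradation of either ER domain. Rank only the surviving mutants by cleavage, and report the acute results separately.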